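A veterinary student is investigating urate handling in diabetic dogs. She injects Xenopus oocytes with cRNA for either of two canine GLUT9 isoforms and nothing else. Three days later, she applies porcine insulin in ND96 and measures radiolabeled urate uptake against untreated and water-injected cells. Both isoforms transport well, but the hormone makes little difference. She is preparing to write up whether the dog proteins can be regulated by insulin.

**1. What would an immediate conclusion get wrong?**

It could mistake a masked response for an absent one. Insulin is acting through the oocyte's receptor, and ND96's 2 mM K⁺ can conceal severalfold stimulation or misorder isoforms.

**2. How should she repeat the experiment?**

After expression, she should substitute NaCl for all the KCl, keeping the medium isotonic. Both pretreatment (30 minutes, 50 nM to 1 μM insulin) and uptake (60 minutes, if linear) belong in this K⁺-free medium at 25°C. She should retain an ND96 comparison, repeat her controls in each buffer, and demand a phospho-Akt increase before trusting any negative. Canine proteins may behave differently from human ones, so she must also check that basal transport persists without K⁺.

**3. If one isoform now shows a greater fold increase, does it add more transport?**

It may not, since withdrawing K⁺ can shift the baselines by different amounts. Using background-corrected stimulated (S) and basal (B) values, she should present S − B beside S/B and identify the buffer. Neither establishes the ranking in a living dog.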